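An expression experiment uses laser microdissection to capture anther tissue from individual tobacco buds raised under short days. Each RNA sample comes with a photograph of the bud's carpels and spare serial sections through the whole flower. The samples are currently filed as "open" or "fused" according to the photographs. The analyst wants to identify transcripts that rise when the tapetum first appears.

A group's mean expression is p × T + (1 − p) × U, where p is the fraction with a tapetum, and T and U are the means with and without one. Staging tables suggest p = 0 for open carpels. But carpels close slowly, fusing about two days after the inner tapetum appears, so "open" is a mixture and the contrast shrinks.

Therefore, score fusion and inner and outer tapetum separately in each bud's spare sections, order samples by pistil length, and compare across inner tapetum onset. This also checks the sequence, which is documented only narrowly.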